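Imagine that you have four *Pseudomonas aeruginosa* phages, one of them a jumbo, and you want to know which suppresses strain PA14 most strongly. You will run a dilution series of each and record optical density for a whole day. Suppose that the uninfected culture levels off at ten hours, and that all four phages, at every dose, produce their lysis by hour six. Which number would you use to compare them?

Use the ordinary virulence index. It fails when lysis comes after the control's plateau, as happens with some jumbo phages of this species. But look at our timings. Everything has lysed with four hours to spare, so the window leaves nobody out on PA14, whatever their genome size.

At each dose, take one minus the ratio of infected to uninfected area through hour ten. Plot those values against log dose, and express the area beneath them as a fraction of the maximum possible. Then pick the phage with the highest index.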